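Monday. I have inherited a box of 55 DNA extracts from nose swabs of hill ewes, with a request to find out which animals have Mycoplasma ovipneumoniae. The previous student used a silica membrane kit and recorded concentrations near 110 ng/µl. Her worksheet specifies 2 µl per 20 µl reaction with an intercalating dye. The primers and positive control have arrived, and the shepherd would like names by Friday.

A swab rubbed inside a sheep's nose gathers mucus, debris and host cells, so these generous yields are probably mostly sheep. The worksheet would load about 220 ng per well. Whether that DNA itself interferes is unproven, but such extracts can block amplification despite the cleanup. I could easily mistake a blocked well for an uninfected ewe.

I'll therefore plate all 55 at full strength and at one in ten, accepting either if it melts correctly. Diluting costs about 3.3 cycles, but can relieve a far longer delay and might give me several times the positives.

I'll subtract each full-strength Cq from its diluted partner and flag differences well under 3.3. I'll also count ewes found at only one strength, since the most suppressed won't have a pair. The evidence is slim, so normal differences with no rescues would send me back to full strength.

Friday's list will name detectable shedders only. Most carriers could still be missing, so I'll ask for nasopharyngeal swabs and have some positives and negatives checked by a second PCR and sequencing.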